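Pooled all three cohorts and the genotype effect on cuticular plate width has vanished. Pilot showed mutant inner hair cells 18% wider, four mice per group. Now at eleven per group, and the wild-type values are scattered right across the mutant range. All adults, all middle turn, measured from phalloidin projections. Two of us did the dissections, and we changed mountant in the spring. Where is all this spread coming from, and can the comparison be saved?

My first suspect is a batch effect from mounting or dissection. Hardening mountants can shrink and flatten tissue, and a tilted cuticular plate changes apparent width in projection. Age comes next, since "adult" can span many months. In wild-type FVB/NJ mice, inner hair cell plates can enlarge by about four months, so older controls could overlap the mutants. If that's your background, check ages first, though other strains may not do this. Position within the middle turn could add some scatter too.

Plot one mean per wild-type mouse against mountant, dissector, cohort and exact age. A step in spring implicates the mountant, an offset between people suggests handling or sampling position, and wider plates in older mice suggest biology. Then reslice the stacks from your widest and narrowest animals to look for tilt or squashing.

The comparison can be saved if both genotypes are represented within batches and at overlapping ages. Remeasure blind in the plane of the plate, using one edge rule and 15 to 20 cells per mouse. Note any central actin gaps in both genotypes, since equally wide plates can differ inside. Fit mouse means with genotype, batch and age, check whether the genotype difference narrows with age, and report the confidence interval with and without the pilot animals.

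If genotype is confounded with batch or age, statistics can't separate them. Use any stored opposite ears, or new age-matched littermates, with one dissector, one mountant and coverslip spacers. Size that experiment for an effect below 18%, because promising four-mouse pilots often overestimate, and the true difference may be small or absent.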